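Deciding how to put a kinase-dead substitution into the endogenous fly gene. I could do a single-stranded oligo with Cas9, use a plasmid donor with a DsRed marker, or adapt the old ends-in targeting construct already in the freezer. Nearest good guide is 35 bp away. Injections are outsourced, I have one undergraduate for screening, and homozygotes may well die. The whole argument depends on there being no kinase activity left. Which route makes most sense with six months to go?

Use the plasmid donor with a removable DsRed marker. Oligo incorporation falls off considerably by 35 bp and would leave your student screening hundreds of crosses by PCR, while ends-in targeting is too slow and creates a duplication that must then be reduced to one copy. DsRed also lets you follow a lethal allele in heterozygotes.

1. Choose the substitution carefully, because lysine-to-arginine mutants can retain activity. I'd change the catalytic HRD aspartate to asparagine or alanine, checking against work on orthologues. Start testing the purified mutant alongside wild type now, with a double mutant that also changes the ATP-binding lysine to methionine as backup.

2. In month one, sequence the locus in the injection stock and order a donor with roughly 1 kb arms. Put a piggyBac 3xP3-DsRed cassette at a nearby TTAA site for scarless removal, and silently destroy the PAM. Ideally, place it so that the mutation lies between the cut and the marker, which favours recovering them together. Make a matching control donor with the normal catalytic residue.

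3. In month two, have about 300 nos-Cas9 embryos injected per construct. Cross survivors individually to balancer flies and screen their offspring for red eyes under fluorescence.

4. During months three and four, balance at least three independent lines. Sequence the mutation and both junctions, using primers outside the arms, and exclude backbone integration. Then remove the cassette with piggyBac transposase and resequence, since it may itself disrupt the gene. Also confirm that the normal codon is gone in homozygotes or over a deficiency, using embryos or larvae if necessary, or check by droplet PCR that heterozygotes have one normal and one mutant copy. A duplication at the target could keep an active copy despite correct junctions, and the balancer's normal sequence would hide it.

5. Use the last two months for phenotypes. Confirm normal protein levels and loss of substrate phosphorylation, and test the allele over a deficiency to exclude background mutations.

If homozygotes die, a GFP balancer lets you pick them out as embryos or larvae. Maternal kinase can persist at those stages, so a claim of no activity may need germline or somatic clones. Order the FRT stocks early.

If the first injections yield nothing, reinject while making an attP-integrated kinase-dead genomic transgene to test in a null background, alongside its wild-type counterpart.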